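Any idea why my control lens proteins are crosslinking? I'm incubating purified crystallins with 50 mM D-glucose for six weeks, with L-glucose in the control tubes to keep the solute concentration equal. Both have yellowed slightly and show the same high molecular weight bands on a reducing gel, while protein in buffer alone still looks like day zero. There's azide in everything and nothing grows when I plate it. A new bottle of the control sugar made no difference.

Your control sugar is glycating the protein. L-glucose is a reducing sugar just like D-glucose, and because glycation needs no enzyme, both react with lysines and arginines at essentially the same rate. That explains the yellowing, the crosslinks that survive reduction, and why a new bottle changed nothing.

Use 50 mM sorbitol or mannitol instead, since they match the solute concentration but have no reactive carbonyl. Choose a grade low in reducing sugars, and avoid sucrose, which can hydrolyze to glucose and fructose over a long incubation.

Next time, run buffer alone, polyol and D-glucose side by side, freezing aliquots at day zero and weekly to compare on one gel. The polyol tubes should look like buffer alone. For an earlier readout, follow glycation product fluorescence at about 370 nm excitation and 440 nm emission, subtracting protein-free blanks. You can check your existing samples this way today, and both sugars should read well above the protein in buffer.

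For further evidence of the mechanism, add a D-glucose arm with 10 to 25 mM aminoguanidine, which traps reactive dicarbonyls and should reduce crosslinking. Use one batch of buffer throughout, because phosphate and trace metals speed the reaction. Your D-glucose samples are still usable, and the L-glucose result supports a nonenzymatic mechanism.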